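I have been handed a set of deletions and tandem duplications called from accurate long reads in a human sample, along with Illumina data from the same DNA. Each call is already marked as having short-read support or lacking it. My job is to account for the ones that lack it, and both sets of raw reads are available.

My first guess is that the junctions look like the reference, but a distinctive junction that sequenced badly would leave the same silence. For duplications, that is the usual case, so I need two measurements.

Both depend on accurate alleles, since consensus errors would fake novelty and spoil read matches. I'll take variants at least 4 kb apart and assemble allele-separated long reads with 2 kb flanks. Each consensus needs one variant of the expected size, three or more closely matching spanning reads, and no residual variants.

First I'll calculate expected support, the fraction of read-length, breakpoint-crossing windows scoring better against the reference edited to carry only that variant than against the original. Next I'll map the Illumina reads to my alleles and count those crossing a breakpoint without mismatches or indels.

I'll cross-tabulate deletions and duplications separately, with supported calls as my baseline. Expected support under 0.3 means an uninformative junction. At 0.5 or above, fewer than five clean reads at 50× suggests poor sequencing, while plentiful reads send me to the aligner and caller settings.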